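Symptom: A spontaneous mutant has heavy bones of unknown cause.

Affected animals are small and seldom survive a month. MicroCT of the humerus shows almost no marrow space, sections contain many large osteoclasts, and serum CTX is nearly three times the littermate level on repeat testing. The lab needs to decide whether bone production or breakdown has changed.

Likely cause: The osteoclasts may be failing despite the CTX. A greatly expanded population can probably raise the serum total while each cell does very little. Do not rely on normalizing to TRAcP 5b, whose secretion may suffer from the same defect.

Action: Assay resorption itself in every such line. Since marrow is unavailable, take spleens before three weeks from about six affected mice and six unaffected littermates. In 24-well plates, give one million splenocytes per well 25 ng/ml M-CSF and 50 ng/ml RANKL, renewed every other day. Use mineral coatings for seven days, plus longer bone-slice cultures with medium CTX to assess collagen digestion. After stripping with 10% bleach, divide each mouse's resorbed area by its multinucleated TRAP-positive count from companion wells.

Interpretation: Set a lower limit from wild-type variability first. When osteoclasts form and the mutant/control confidence interval lies under that limit, diagnose defective resorption. Add mice if it includes the limit. Normal activity on bone leaves an environmental defect possible, so require calcein evidence before blaming production.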